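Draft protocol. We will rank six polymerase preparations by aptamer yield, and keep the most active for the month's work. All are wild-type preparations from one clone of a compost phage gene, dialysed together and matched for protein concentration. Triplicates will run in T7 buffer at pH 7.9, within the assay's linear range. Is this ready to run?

Comments. Unequal enzyme loading is the obvious worry, but the concentrations are matched.

This does resemble a contest held under borrowed conditions, which misleads when the entrants have different optima. Among genome-mined polymerases, one that peaks near pH 6.5 can be underrated two- to sixfold in T7 buffer and lose to an inferior rival.

Here, however, every tube holds the same protein. It may well work faster at pH 6.5, but any penalty at 7.9 applies to all six alike, so the preparation with the most active enzyme still wins. Run it as drafted.

1. Set up the triplicates from one pH 7.9 master mix.
2. Subtract the enzyme-free blank.
3. Keep the preparation with the highest mean.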